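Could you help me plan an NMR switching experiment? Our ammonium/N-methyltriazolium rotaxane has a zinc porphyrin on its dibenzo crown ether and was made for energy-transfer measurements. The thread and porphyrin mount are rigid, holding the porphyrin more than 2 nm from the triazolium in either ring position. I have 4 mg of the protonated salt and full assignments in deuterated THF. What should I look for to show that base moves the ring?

Use the conventional assignment and expect the N-methyl signal to move upfield when the crown surrounds the triazolium.

A porphyrin reverses that prediction when flexibility lets it reach the empty station. In those molecules, the protonated form probably folds and shields the methyl, so loosening the fold with base sends the signal about 0.6 ppm downfield. Your rigid framework prevents that contact in both states, leaving the crown as the main influence.

1. Record a fresh spectrum of the salt in deuterated THF.
2. Add a suitable non-nucleophilic base in small portions until the starting signals disappear.
3. Locate the new methyl singlet on the upfield side of its original position.
4. Confirm arrival at the triazolium from its C–H and adjacent CH₂, if your thread has one. Typical changes are about +1.5 and +0.7 ppm, respectively.
5. Check for a change near −1.2 ppm in the methylenes beside the ammonium nitrogen.
6. Add acid and verify that the first spectrum is restored.

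If these observations agree, you can report reversible shuttling and proceed to your energy-transfer measurements.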